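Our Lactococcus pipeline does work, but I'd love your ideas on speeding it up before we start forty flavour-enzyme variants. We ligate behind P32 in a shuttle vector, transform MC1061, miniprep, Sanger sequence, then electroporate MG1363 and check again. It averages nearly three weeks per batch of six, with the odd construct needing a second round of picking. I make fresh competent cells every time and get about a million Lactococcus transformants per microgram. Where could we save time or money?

Your biggest saving is to run all forty together, since seven batches at your current pace would take about twenty weeks. With the changes below, three to four weeks is realistic once the inserts are ready.

1. Freeze your competent cells. Make one large MG1363 batch by your usual method, resuspend in 0.5 M sucrose with 10% glycerol, and store 40 to 50 µl aliquots at −80 °C. They last for months, and even a tenfold efficiency loss leaves plenty for intact plasmid. Freeze MC1061 too.

2. Prepare the backbone once. One digested, dephosphorylated, tested lot can serve every variant. Golden Gate with a dropout marker is worth setting up if more rounds will follow.

3. Work in plate format. Screen three or four colonies per variant by PCR, miniprep one positive, and save the others in glycerol so repicking costs only an overnight culture.

4. Sequence once. Whole-plasmid sequencing often costs less than several Sanger reads and also catches backbone deletions. Electroporate while you wait, then discard any failures.

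5. Lighten the second check. Colony PCR on two MG1363 transformants is enough before screening. Assay both, include the parent enzyme and empty vector on every plate, and resequence only the winners and any surprising results.

You could also transform desalted ligations straight into MG1363, saving two or three days. Your efficiency is adequate, but expect far fewer colonies and more awkward minipreps. I'd reserve this for constructs that repeatedly fail in MC1061, since P32 is active in E. coli and some enzymes may be toxic there. If the variants are different homologues, get a quote for synthesis and cloning into your vector, which may beat your labour cost.

Before the full run, test one frozen aliquot with a known plasmid, and let any stragglers collect into a single cleanup batch.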